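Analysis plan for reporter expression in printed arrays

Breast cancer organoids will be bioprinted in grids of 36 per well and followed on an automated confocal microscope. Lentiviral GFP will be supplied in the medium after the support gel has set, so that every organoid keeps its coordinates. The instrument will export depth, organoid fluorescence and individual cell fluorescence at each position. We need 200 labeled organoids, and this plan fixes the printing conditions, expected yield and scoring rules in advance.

The support gel will be packed 0.5 wt% alginate microgels mixed 1:1 with Matrigel at 4 °C, then set for 5–10 minutes at 37 °C after shallow printing. This choice matters most, because pure Matrigel admits almost no transduction after setting, while the composite permits labeling of most organoids. We will not estimate yield from Matrigel data or bulk alginate mesh sizes, as both wrongly suggest failure.

Assuming a positive fraction of 0.8 and all positions imageable, we need 200/(36 × 0.8), rounded up to seven wells. Evidence for this assumption is confined to one organoid type and reporter, so a pilot of dose and exposure will supply the final value.

Vector-free wells will define the fluorescence threshold. Pure Matrigel and suspension-transduced organoids will serve as comparators. A few days after exposure, we will report the fraction of positive organoids and, separately, the fraction of labeled cells within each, both by depth.

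If only suspension labeling succeeds, we will review dose, depth and microgel preparation. We will not raise the alginate content, which alters matrix mechanics.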